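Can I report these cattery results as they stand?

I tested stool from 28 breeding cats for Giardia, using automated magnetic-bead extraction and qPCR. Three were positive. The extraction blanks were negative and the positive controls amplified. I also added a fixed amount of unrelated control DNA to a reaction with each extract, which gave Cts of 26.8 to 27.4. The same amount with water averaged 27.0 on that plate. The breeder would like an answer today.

Fecal inhibitors that survive extraction delay amplification, including that of any control DNA you add. This is common with cat stool extracted directly on beads, and it is the reason to consider a chloroform:methanol wash before lysis. To see whether it applies, subtract the same plate's mean water Ct from each extract's control Ct. Values above 1 indicate inhibition. Your largest is 27.4 − 27.0 = 0.4, so there is nothing here for a wash to fix. Report three positives and 25 samples with Giardia not detected, without extracting again.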